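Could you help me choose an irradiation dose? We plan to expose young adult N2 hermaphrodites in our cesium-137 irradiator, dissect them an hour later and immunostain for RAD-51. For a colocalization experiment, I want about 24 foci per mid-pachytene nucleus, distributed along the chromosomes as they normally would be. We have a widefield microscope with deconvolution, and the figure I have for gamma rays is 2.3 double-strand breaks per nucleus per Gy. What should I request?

Most people would divide 24 by 2.3 and request about 10 Gy. That leaves you with about a dozen foci, half of what you need. In N2 under your conditions, mid-pachytene nuclei gain roughly 0.7 foci per Gy between 10 and 30 Gy, around a third of the predicted break yield. Results differ between labs, however, so measure your own yield before the main experiment.

1. Pick L4 hermaphrodites and irradiate them 22 to 24 hours later, giving separate groups 0, 10 and 30 Gy.

2. Fix one hour after exposure and stain all three groups together, using the antibody you will use for colocalization.

3. Collect three-dimensional stacks at 0.2 micrometer steps and deconvolve them.

4. Count about six gonads per dose. Keep to mid-pachytene, because premeiotic and late pachytene nuclei have fewer foci. Where foci run together, divide the length of the track by the mean diameter of a single focus.

5. Plot mean foci per nucleus against dose. If the slope is near 0.7, start with dose in Gy ≈ (target foci − 5) / 0.7, which applies from 10 to 30 Gy. Your target gives (24 − 5) / 0.7, or about 27 Gy. If the slope is different, read the dose from your own plot.

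6. Go no higher than 30 Gy, since position matters to you. About 80% of foci normally lie on the arms, the outer thirds of each chromosome. That preference fades as the dose rises and is gone at 60 Gy.

When you write this up, call the counts foci rather than breaks. The reason for the gap is unsettled: fewer breaks may form, some may be repaired quickly or without RAD-51, or the assay may miss foci.

Book the three-dose series first, and if it gives a slope near 0.7, request 27 Gy.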